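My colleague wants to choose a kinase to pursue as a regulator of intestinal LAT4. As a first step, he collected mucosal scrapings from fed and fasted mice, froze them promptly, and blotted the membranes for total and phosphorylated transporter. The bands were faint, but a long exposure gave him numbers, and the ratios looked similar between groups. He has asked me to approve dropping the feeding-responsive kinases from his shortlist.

The shortlist should wait, because these ratios may come from degraded LAT4. Scraping probably exposes it to digestive proteases, and prompt freezing does not ensure its survival. He should check for smaller fragments and pilot a villus preparation.

Working cold with protease and phosphatase inhibitors, he should wash opened intestine three times in calcium- and magnesium-free PBS, rotate it for 30 minutes with 2 mM EDTA, shake villi into fresh PBS, and pellet them for lysis. Phosphorylation changes remain detectable despite the delay. Once full-length bands are clear, he can repeat the feeding comparison.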